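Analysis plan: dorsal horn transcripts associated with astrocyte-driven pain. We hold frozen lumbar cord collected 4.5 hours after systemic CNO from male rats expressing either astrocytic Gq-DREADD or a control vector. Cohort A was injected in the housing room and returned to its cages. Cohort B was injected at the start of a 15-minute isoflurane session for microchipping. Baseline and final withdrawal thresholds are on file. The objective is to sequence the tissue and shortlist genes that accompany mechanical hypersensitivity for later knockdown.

The cohorts will be analyzed separately, with cohort A supplying the shortlist. Low-threshold input from touch and movement early in astrocyte activation appears to favor nociceptive potentiation, whereas activation without it favors depression. Cohort B probably never became hypersensitive, despite waking hours before collection. Pooling could dilute the relevant genes and introduce those of an opposing response.

1. We will verify receptor expression and each animal's state during the 15 minutes after injection.
2. Within each cohort, we will subtract the mean threshold change in controls from that in DREADD rats. We predict a fall in A and roughly no difference in B.
3. Sequencing will proceed only if A shows hypersensitivity.
4. Counts will be modeled as vector + cohort + vector × cohort. Candidates must show a vector effect within A at a 5% false discovery rate.

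Cohort B will not serve as an unactivated control, because its astrocytes can still respond. Interactions will be exploratory, since cohort, anesthetic action and lost sensory input are confounded. Candidates will be confirmed in new rats dosed awake.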